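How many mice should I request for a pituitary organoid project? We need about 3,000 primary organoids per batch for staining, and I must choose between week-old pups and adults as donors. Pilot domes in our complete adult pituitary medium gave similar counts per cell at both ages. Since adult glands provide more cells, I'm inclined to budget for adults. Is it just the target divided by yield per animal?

Yes, but remeasure yield before choosing donors. Complete adult medium inhibits neonatal organoid formation, so your pilot probably undersells pups. Split at least three preparations per age between it and your base containing only RSPO1, EGF, SB202190 and cholera toxin at your normal doses. Seed 10,000 cells per dome and count together before passaging. Pup yield may rise tenfold or more while adult yield stays similar. Evidence is sparse, so budget from your own counts in the medium you adopt: animals = 3,000 ÷ (cells per animal × organoids per cell).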